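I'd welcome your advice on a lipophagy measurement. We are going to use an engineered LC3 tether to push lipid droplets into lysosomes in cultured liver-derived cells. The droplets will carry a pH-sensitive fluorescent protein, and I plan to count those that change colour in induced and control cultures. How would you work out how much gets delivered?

I would test the colour change against location. With such a tether, HepG2 cells show fainter lysosomal acidity signals and discharge triglyceride by lysosomal exocytosis, so your count is more likely than not to come out low. Image live cultures from both groups with tagged LAMP1 and a neutral lipid stain, and ask what share of completely ringed droplets has changed colour. Should many be unchanged, start by trying a count of ringed droplets. Assay medium and cell triglyceride for export. Call your result "acidified" unless nearly every ringed droplet registers in both groups and export is negligible.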